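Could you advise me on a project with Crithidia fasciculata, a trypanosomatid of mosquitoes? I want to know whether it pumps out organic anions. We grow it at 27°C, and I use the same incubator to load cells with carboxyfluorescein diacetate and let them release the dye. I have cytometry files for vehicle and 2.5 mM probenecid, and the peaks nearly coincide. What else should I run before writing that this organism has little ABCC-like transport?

First repeat the assay at 37°C alongside 27°C. The temperature that suits growth can conceal transport. In the related Trypanosoma cruzi, inhibitors that barely move epimastigotes at 27°C can shift several times as many at 37°C, probably because warm controls export dye faster. This may not carry over to Crithidia, which may also tolerate heat poorly, so treat the run as a pilot and check viability for every treatment at 37°C.

Your dose could also be too low. Titrate around the T. cruzi starting values of 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, the most ABCC-selective of these. Then do the following at each temperature.

1. Prepare inhibitor and vehicle tubes in RPMI. For energy depletion, pretreat other cells for 60 minutes with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS, keeping them and their controls in PBS throughout.
2. Load one million cells per tube with 5 µM carboxyfluorescein diacetate for 30 minutes, with inhibitor or vehicle. Put an aliquot on ice.
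3. Spin at 1,000 × g for 10 minutes, resuspend in prewarmed, dye-free medium with the same inhibitor, and allow 30 minutes of efflux.
4. Spin again, resuspend in cold PBS and hold on ice until acquisition.
5. Gate at the 95th percentile of the matched control, and subtract its positive percentage from each treated sample's.
6. From median fluorescence, calculate the inhibition index (treated divided by control) and efflux index (after loading divided by after efflux).

Use the iced aliquots to see whether brighter cells simply loaded more dye, and compare media with and without glucose to check energy dependence. Inhibitor-sensitive export in healthy cells at either temperature would support ABCC-like activity, although it would not identify the protein.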